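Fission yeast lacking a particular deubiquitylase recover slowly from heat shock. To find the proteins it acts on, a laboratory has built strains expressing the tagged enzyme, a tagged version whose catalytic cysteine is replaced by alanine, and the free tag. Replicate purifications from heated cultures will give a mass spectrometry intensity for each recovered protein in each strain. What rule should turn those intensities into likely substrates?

Start with what produces a signal. In a simple model, a protein's intensity is

I = background + B × f × a,

where B is bait abundance, f is the fraction of bait available for binding, and a describes how well available bait retains that protein. When background is small, dividing by B gives

R = log2[(I/B)mutant / (I/B)wild type] ≈ log2(a_mutant/a_wild type) + log2(f_mutant/f_wild type).

Preventing cleavage can make the first term positive, which is why people select for positive R. However, free ubiquitin sitting in the alanine mutant would reduce f and make the second term negative. A real substrate can therefore have either sign, or vanish from the mutant sample. This occupancy mechanism is inferred from qualitative work on one enzyme, so the procedure must allow for both outcomes.

1. Preserve the ubiquitylated forms. Try 0.5% NP-40 with 20 mM N-ethylmaleimide, low-salt Benzonase digestion, and then 300 mM NaCl for extraction and washing, adapting as needed for yeast.

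2. Look for reduced f on a pilot ubiquitin blot. Heavy mutant-specific bands at 8–17 kDa suggest occupied bait, while high-molecular-weight conjugates suggest a working trap.

3. Define candidates against background, since R cannot safely exclude any. This is the central consequence of the model. Accept proteins enriched twofold over free tag, at a 5% false discovery rate, with either bait.

4. Use R to describe them. Positive values suggest trapping, negative values suggest dependence on an intact or free site, and zero remains compatible with a substrate. Proteins repeatedly seen only with wild type stay, and take priority when the mutant looks occupied.

5. Verify association by reciprocal and endogenous immunoprecipitation, using ethidium bromide where DNA could bridge the proteins.

6. Measure cleavage separately, because I reflects only binding. Purify the ubiquitylated candidate from stimulated cells, wash with 1 M NaCl, incubate with recombinant enzyme or free tag, and blot for ubiquitin. The deletion strain cannot replace this assay, because deletion may also impair the candidate's ubiquitylation.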